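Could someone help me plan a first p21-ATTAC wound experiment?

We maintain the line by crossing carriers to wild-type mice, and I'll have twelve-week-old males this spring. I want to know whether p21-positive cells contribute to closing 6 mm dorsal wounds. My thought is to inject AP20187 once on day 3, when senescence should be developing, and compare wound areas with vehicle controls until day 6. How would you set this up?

Move the injection to before wounding, and confirm that it removes cells in your carriers, which are heterozygotes.

The p21 protein shows up at mouse wound edges within 3 hours. In young adult males, a single 2 mg/kg dose before injury delays early closure in homozygotes, but has no significant effect in heterozygotes. A day 3 dose has no significant effect through day 6. Your draft therefore has two ways of making useful cells look irrelevant. Findings are mixed across labs, so test this in your own animals before changing the colony.

1. Randomize mice to drug or vehicle. If you can get homozygotes, run them alongside with their own controls.
2. Inject 2 mg/kg AP20187 or vehicle intraperitoneally, and make the wounds 3 hours later.
3. Photograph with a scale immediately and on days 1, 2 and 3. Percent closure is 100 × (1 − current area / initial area).
4. Treat a second, full-sized cohort the same way, and collect wound edges 24 hours after the injection.
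5. Stain for p21 protein and count dermis and epidermis separately. Expect only partial depletion. Dermal counts can drop with no clear change in keratinocytes, so pooling could hide the loss.
6. If you have both genotypes, test whether the drug effect differs between them. Two separate p-values won't tell you that.

One copy may supply too little caspase, but the apparent genotype gap could also be chance in small groups, so let the counts guide your breeding.

If your carriers show clear dermal depletion, similar to any homozygotes you include, keep them. A closure null in those mice could be real, or could reflect group size or surviving cells. If neither genotype depletes, review animal numbers, drug, dose, delivery and staining. If carriers deplete poorly, try homozygotes on the same regimen first, and switch your breeding if they deplete clearly more.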